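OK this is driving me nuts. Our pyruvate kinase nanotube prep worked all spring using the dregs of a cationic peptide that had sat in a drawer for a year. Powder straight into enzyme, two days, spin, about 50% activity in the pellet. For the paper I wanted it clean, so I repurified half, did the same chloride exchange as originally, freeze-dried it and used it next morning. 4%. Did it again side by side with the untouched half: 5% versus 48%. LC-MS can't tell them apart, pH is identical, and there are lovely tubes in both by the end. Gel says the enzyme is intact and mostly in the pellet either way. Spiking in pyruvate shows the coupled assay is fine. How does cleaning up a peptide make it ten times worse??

You probably turned ready-made tubes back into monomer. Peptide can partly assemble in stored powder, and repurifying undoes that. Free cationic peptide can inhibit an enzyme that binds harmlessly to finished tubes, and yours now meets a full dose of it. You would still end up with lovely tubes and intact protein in the pellet, and LC-MS would see no difference.

So assemble first and add enzyme last. Start with 10 to 20 mM clean peptide in buffer, sonicate briefly and leave for three days at room temperature. Pellet at about 400,000 g for an hour at 4 °C, discard the supernatant with its leftover monomer, and resuspend in fresh buffer. Add enzyme for 16 to 20 hours at 4 °C, then spin and resuspend again.

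To confirm this for pyruvate kinase, compare enzyme alone, with freshly dissolved clean peptide, with old powder and with washed tubes, at matched peptide concentrations. Assay whole suspensions at 0, 1, 4, 24 and 48 hours. An early crash with fresh peptide but not washed tubes would support this explanation. Also image both powders immediately after dissolving, when only the old one should be rich in tubes.

If washed tubes inhibit too, suspect something carried over from purification, such as residual TFA, solvent or trace metal. Washing could also hide such a contaminant, so spin unwashed, enzyme-free tubes through a 3 kDa filter and incubate enzyme with the filtrate, since your pyruvate spike only checks the reporting step. If only the new peptide's filtrate inhibits at similar monomer levels, repeat the exchange and dry longer.

Write up the preassembly method once it works on an independent batch, so your prep doesn't require a year in a drawer. And don't purify the remaining old powder, because it's your only reference.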